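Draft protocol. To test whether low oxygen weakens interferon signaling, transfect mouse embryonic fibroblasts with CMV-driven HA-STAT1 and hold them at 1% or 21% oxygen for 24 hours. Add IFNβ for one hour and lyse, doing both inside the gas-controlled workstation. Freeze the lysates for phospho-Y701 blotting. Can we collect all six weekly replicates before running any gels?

Comments. Reoxygenation is no concern, since harvesting happens inside the workstation.

However, six weeks of work would rest on an overproduced reporter, and such proteins can turn on unprompted. Stimulus-independent signal on HA-STAT1 could hide a real weakening at low oxygen in all six replicates.

Transfected STAT1 can gain phospho-Y701 through overexpression alone, even without IFNAR1. This varies unaccountably between labs, so schedule a pilot blot first.

1. Compare wild-type and IFNAR1-knockout cells, untreated and treated, using HA-STAT1, empty vector and no DNA.
2. Calculate fold induction from phospho-to-total ratios, looking for well above one in wild type and near one in knockouts.
3. If knockouts show a clear band, don't attribute it to secreted type I interferon. Test less plasmid, or use untransfected cells.
4. Start the replicates once knockout signal is low and wild-type induction is clear, keeping untreated samples at both oxygen levels.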